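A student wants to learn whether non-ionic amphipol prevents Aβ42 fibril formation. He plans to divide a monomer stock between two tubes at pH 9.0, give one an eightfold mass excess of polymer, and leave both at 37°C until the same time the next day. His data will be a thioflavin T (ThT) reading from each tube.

Would weak fluorescence with polymer show that fibrils are absent?

No. This mixture gives little ThT signal even though it contains abundant fibrils.

What should he do with a dim sample?

He should negatively stain both samples with 0.75% uranyl formate and search several fields of each by electron microscopy.

If he finds fibrils, can he still claim partial inhibition?

He cannot yet. Blocked dye binding and reduced fibril mass both remain possible, and crowded grids do not measure mass. He should report the fibrils and quantify aggregated peptide without dye before claiming any reduction.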